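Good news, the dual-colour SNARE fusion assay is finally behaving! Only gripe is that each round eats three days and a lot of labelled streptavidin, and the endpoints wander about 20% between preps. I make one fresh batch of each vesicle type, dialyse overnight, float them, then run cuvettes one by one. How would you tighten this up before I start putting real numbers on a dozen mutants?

The biggest gain will come from making large batches, freezing them in single-use aliquots and running everything in a plate reader. A 20% spread between preps is fairly ordinary, so design the comparison to cancel it.

1. Freeze the floated vesicles at about 2 mM lipid in buffer with 10% glycerol, using liquid nitrogen, and store them at minus 80. Compare fresh and thawed samples once for kinetics and content retention. If they leak, keep them on ice and run everything within two or three days.

2. Move to low-volume black 384-well plates, with 20 µL reactions and about 0.25 mM lipid of each vesicle type. Prewarm, start with a multichannel pipette and read triplicates every 30 to 60 seconds. Keep cuvettes for reactions that finish within a minute or two.

3. Put the labelled streptavidin in the partner that stays constant, so one batch serves all twelve mutants. Most of it never gets encapsulated, so reconstitute in a small, concentrated volume.

4. Make the mutants in parallel with wild type from one lipid mix, keeping detergent and dialysis identical. If the mutated protein is soluble, one pair of vesicle batches covers the lot.

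5. Measure lipid recovery by phosphate assay or lipid fluorescence, and SNARE incorporation on a gel. Match lipid concentrations and remake preps whose protein density is more than about 20% off, since poor incorporation mimics a fusion defect.

6. Include wild type and a no-R-SNARE control on every plate. Get each prep's content maximum from separate detergent wells without unlabelled streptavidin, which would otherwise block the signal.

7. Report initial rate and fixed-time signal relative to the matched wild type, using three independent reconstitutions as your replicates.

Before committing, run wild type and one known weak mutant through the whole scheme. Choose conditions where wild type is well below its maximum rate, or mild defects will disappear.

In that pilot, also run matched vesicles with the lipid dyes and content probes swapped between partners. Both signals can depend strongly on which side carries which probe, notably with neuronal SNAREs and synaptotagmin C2AB, and replicates won't reveal it. If the orientations agree, screen in one and confirm key mutants in the other. If they differ beyond your prep scatter, run and report both separately, and don't quote either or their average as the extent of fusion.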